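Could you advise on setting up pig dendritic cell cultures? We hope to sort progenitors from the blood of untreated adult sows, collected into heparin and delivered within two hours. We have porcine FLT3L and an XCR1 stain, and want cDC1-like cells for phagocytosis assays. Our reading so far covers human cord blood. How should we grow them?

Be careful about where your template's cells came from. Growth conditions established with one progenitor source don't necessarily sustain another, even within a species.

Yours will be adult circulating cells with no mobilization. The human equivalents can fail to expand in cytokines and give thin cultures on OP9 feeders. I can't say that pigs behave likewise, but if they do, you could abandon a usable source as barren.

In humans, direct plating on irradiated bone marrow mesenchymal stromal cells and OP9-hDLL1 can lift live yield roughly tenfold over OP9/OP9-hDLL1, to around 100 times input, with more of it cDC1-like. Better growth support is the presumed reason, and results differ among groups. Try 1,000 freshly sorted cells per well on 3,000 feeders mixed 3:1, with your FLT3L plus low doses of SCF, TPO, GM-CSF, IL-7 and M-CSF that are active on pig cells. Run OP9/OP9-hDLL1 wells beside them, and let XCR1+ counts at days 14 to 21 decide.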